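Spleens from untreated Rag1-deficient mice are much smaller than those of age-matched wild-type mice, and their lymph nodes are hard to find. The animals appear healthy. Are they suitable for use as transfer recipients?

Yes, they're suitable. Small spleens and tiny lymph nodes are normal in Rag1-deficient mice, which lack the mature T and B cells that make up most of those organs. The supporting tissue is there, and transferred lymphocytes will settle in it.

Use them at about 8 to 12 weeks, matched to the donors' background and sex, and keep them in clean barrier housing. Transferred T cells will proliferate and take on a memory-like phenotype in the empty host, so allow for that when interpreting activation markers.

The nodes usually become easier to find after T cell reconstitution. At harvest, the spleen and mesenteric nodes are your most dependable sources, and pooling each mouse's inguinal, axillary and brachial nodes helps if you need peripheral node cells.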